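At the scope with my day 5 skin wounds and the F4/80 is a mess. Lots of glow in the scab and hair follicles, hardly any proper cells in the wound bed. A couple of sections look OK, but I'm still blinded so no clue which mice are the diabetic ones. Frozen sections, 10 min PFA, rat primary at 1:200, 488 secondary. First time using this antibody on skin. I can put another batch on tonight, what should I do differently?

My best bet is that the glow is autofluorescence and nonspecific sticking, with a weak real signal underneath. Scab and hair both shine in green, so tonight I'd switch to a 647 anti-rat secondary that is cross-adsorbed against mouse. The adsorption matters because wounds are full of mouse IgG, which ordinary anti-rat can recognise. A 594 will do if you have no far-red channel.

While you're at the scope, look in an unused channel. If the same structures glow there, it's autofluorescence. Then check the intact dermis away from the wound, which should contain branched resident macrophages. If those are missing too, the stain is underperforming. If they're clear, check DAPI to see whether the wound bed actually contains granulation tissue, as it can tear away or be thin in diabetic mice at day 5. Stay blinded, and judge staining by that dermis, since the differences between wounds could be real.

For tonight, use spare sections, including neighbours of the ones that looked OK. Air dry for 30 minutes, keep the 10 minute PFA, and quench with 0.1 M glycine for 10 minutes. Block for an hour in 5 to 10% serum from the secondary's host. Leave out Triton and heat retrieval, as this surface antigen needs neither on lightly fixed frozen sections. Try the primary at 1:50, 1:100 and 1:200 overnight at 4°C, then the secondary at 1:500 for an hour, with three good washes after each.

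Include a wound section without primary, plus spleen if you have it. Glow that persists without primary comes from the tissue or secondary, while blank red pulp points to the antibodies or protocol. If the tissue was frozen unfixed, also try one slide in cold acetone for 10 minutes instead of PFA.

If it's still poor, try CD68, which is usually robust in frozen skin. Once it works, stain the whole cohort together, exclude scab and follicles, and count only signal associated with a nucleus.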